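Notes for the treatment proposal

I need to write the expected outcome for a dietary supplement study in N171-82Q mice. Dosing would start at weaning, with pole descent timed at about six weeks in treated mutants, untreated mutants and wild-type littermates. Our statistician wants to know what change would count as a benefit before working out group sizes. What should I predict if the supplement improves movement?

I can't define a benefit until I know where untreated mutants stand. At this age, N171-82Q mice can descend faster than wild-types even though they fall earlier from the rotarod. If ours do that, a useful treatment might lengthen descent, and a target of fewer seconds could reward a worsening.

The direction differs between labs, so I need a pilot with untreated mutants and littermates on our pole at the intended age. I'll film it, have time, pauses, slips, slides and falls scored blind, and test two-sided. The same mice must go on the rotarod, since slip counts can miss the impairment in young N171-82Q mice when the sexes are pooled. Spare older animals won't do, because males are slower than controls by 14 weeks.

If the pilot mutants are quick on the pole but poor on the rod, I'll base group sizes on rotarod latency and predict longer stays with treatment. I'll tell the statistician that the pilot comes first, and that quicker descent will count as improvement only if errors and rotarod results support it.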